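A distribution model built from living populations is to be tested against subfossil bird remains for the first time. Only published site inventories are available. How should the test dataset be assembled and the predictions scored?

Compile all bird-bearing sites in the region, including those without the species, and use AUC to test whether sites with it receive higher suitability for their period. Comparing sites with each other partly controls for preservation and excavation bias.

- Record one row per dated layer, with coordinates, calibrated age, deposit type, species list, specimen counts and sieving method. Merge repeat publications of the same material.
- Accept only secure identifications as presences. Set aside "cf." records, mixed layers and likely traded birds. For migrants, match the season modelled, using juveniles or medullary bone as evidence of breeding.
- Treat non-detections as informative where similar-sized birds were recovered. Score all sites first, then check that your conclusions hold at cutoffs fixed beforehand, such as three, five and ten other identified species, reporting counts and prevalence for each. Filtering changes the habitats represented and may lower specificity and AUC by removing easy absences, so compare suitability at kept and dropped sites.
- Match each layer to its climate slice, keep one record per cell and slice, and flag novel climates with MESS.
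- Report AUC with a 95% interval from 2,000 bootstrap resamples of whole sites. Add sensitivity and specificity at a threshold set on modern data, such as the tenth percentile of training presences. Trust sensitivity more, since even rich sites give uncertain absences.

If inventories are too incomplete to supply non-detections, use the Boyce index against a background of fossil-bearing areas. With fewer than about 20 presences, simply report each one's suitability percentile. Either way, read the original reports for low-scoring presences, which may reveal habitat the species has since lost.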